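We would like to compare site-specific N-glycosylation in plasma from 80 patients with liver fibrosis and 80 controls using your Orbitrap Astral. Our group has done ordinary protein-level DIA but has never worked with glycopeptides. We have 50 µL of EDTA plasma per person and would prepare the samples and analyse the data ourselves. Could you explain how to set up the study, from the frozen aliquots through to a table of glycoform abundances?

I'd use tryptic digestion, HILIC enrichment and narrow-window DIA, piloting five replicate preparations of pooled plasma first.

- Thaw on ice, pool 5 µL from everyone for QC, and aliquot the rest. Randomise cases and controls across plates, including pools and blanks.
- Reduce, alkylate and digest 2 µL undepleted plasma (about 140 µg protein) overnight with trypsin at 1:50. Omit PNGase F.
- Load and wash on HILIC in 80% acetonitrile with 1% TFA, then elute with 0.1% aqueous TFA. Keep the acetonitrile concentration consistent, as it governs recovery.
- Start with 500 ng, a 30 to 40 minute gradient and 3 m/z windows across m/z 955 to 1,655 with 4 ms injections. Use 30% collision energy, since higher settings deplete informative Y ions, and inject QC every ten samples.
- Build a library from DDA runs of eight pooled fractions using FragPipe's glyco DIA workflow, with 1% peptide and glycan FDR. Version 22's default exports only glycans listed in the UniMod database, so compare identified and exported peptide-glycan pairs during the pilot. A builder accepting arbitrary masses may restore losses. Check that missing compositions, including large, fucosylated ones, then reach the final table. Otherwise, report coverage by searching the DIA directly in Byonic with MS1-derived precursors, and state that quantification covers a subset.
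- Sum charge states by protein, site and glycan composition, retaining QC CVs below 20 to 25%.

Report both intensities and each glycoform's share of its site, because fibrosis changes plasma protein concentrations. Your usual DIA on unenriched digest helps separate those effects. Adjust comparisons for age, sex, plate and multiple testing.

If DIA assignments prove unreliable in the pilot, label-free DDA is easier to validate, though it leaves more missing values.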